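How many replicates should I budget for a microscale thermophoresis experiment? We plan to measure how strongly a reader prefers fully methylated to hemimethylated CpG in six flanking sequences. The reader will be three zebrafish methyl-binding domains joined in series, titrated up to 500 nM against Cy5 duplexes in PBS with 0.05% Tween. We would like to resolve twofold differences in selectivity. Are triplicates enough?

Best answer: Your replicate count depends on the contrast available, and you are asking a chain of binding domains to distinguish nearly identical molecules. Joining domains reinforces their indiscriminate contacts as well as their specific ones, and the indiscriminate ones can take over. In PBS, your reader might hold all twelve duplexes mainly by their phosphates. Every selectivity ratio would slide towards one, and you would conclude, with excellent reproducibility, that flanking sequence is irrelevant.

A related reader, triple MBD1 fused to GST, can behave this way in polarization assays lacking competitor DNA, probably because of nonspecific charge attraction. Its methylation preference can be practically absent at 150 mM NaCl, whereas 400 mM NaCl and 1.5 µM protein separate full from hemimethylation. Experience varies among labs, and your protein may need different conditions, so test it before booking the whole series.

Take one pair of duplexes and run binding curves at 150, 250, 300 and 400 mM NaCl, going higher if selectivity is still improving. Raise your top protein concentration to several micromolar, or the weaker binding in high salt may look like none. Fit both dissociation constants, and pick a salt concentration where their ratio is large and the tighter curve nearly plateaus. Then repeat that pair on three separate days, and use the scatter in the log ratio to calculate your replicate number.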